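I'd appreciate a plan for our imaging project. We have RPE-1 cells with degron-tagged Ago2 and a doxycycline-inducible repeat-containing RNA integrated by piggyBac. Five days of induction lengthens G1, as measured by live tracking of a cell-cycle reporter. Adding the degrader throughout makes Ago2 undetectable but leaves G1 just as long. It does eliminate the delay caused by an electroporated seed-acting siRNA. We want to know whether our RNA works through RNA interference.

Your siRNA arrives in one electroporated pulse, while your RNA is transcribed for five days. That difference matters with a degron just as with a knockout. Losing Ago2 can abolish a delivered duplex's seed effect while expressed shRNAs remain effective. Other Argonautes can repress without slicing, and prolonged expression may help load them, though this is unproven. Results differ among labs, so test whether it happens in your system.

Start with the decisive experiment. Integrate at least two known seed-acting shRNAs and a scrambled control in comparable inducible piggyBac vectors. Match selection, doxycycline and imaging times. Check expression with and without degrader, and compare each construct's G1 length with its negative control under the same treatment.

Interpret those movies first. If degradation removes the shRNA delays but leaves your RNA's delay, that counts against RNA interference. If the shRNAs still act, you can say only that your phenotype tolerates Ago2 depletion. Interference would be neither excluded nor demonstrated.

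With persistent controls, additionally remove Ago1 and Ago3 and image the whole panel again. Quantify Ago4, which may rise and preserve some silencing. Removing Drosha or Dicer is no shortcut, as fragments can reach Argonautes without either enzyme.

Next, take the RNA and controls into another cell line, because reliance on Ago2 depends on background.

Finally, capture all four Argonautes with the T6B peptide from induced cells and identically treated empty-vector cells, and sequence the bound small RNAs. Report 18–25-nucleotide reads from your transcript as a share of total reads. Take positions 2–7 as their seeds, and see whether the abundant species lengthen G1 when supplied as siRNAs. Where seed-toxicity scores are available, compare the endogenous RNAs that gain and lose representation, treating any shift as a correlation.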